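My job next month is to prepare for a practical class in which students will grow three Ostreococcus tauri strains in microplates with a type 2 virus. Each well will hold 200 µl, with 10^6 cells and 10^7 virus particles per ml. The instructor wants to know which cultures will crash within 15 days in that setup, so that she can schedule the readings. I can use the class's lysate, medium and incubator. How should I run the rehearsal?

The usual approach is to follow fluorescence in liquid, and its flaw is that a surviving culture is easily mistaken for a strain the virus cannot affect. In this alga, weakly susceptible strains can be cleared in soft agarose while showing no lysis in liquid. The reason is unknown. If I were drawing up a host range, I would need plates too.

The instructor, though, is asking whether these liquid cultures will crash at this dose under these conditions. The wells measure exactly that. A strain that cleared on a plate but kept growing in a well would still keep growing in front of the students, so a plate could not change her schedule.

Here is what I will do.

1. I'll grow starters of all three strains in the class medium, at the class light and temperature, so that the rehearsal represents the real exercise.
2. I'll count the cells and the particles in the lysate that the students will use.
3. For each strain, I'll set up three 200 µl cultures at 10^6 cells per ml and 10^7 virus particles per ml. That is ten particles per cell.
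4. I'll prepare matching uninfected wells, so that I can distinguish lysis from poor growth.
5. I'll read chlorophyll fluorescence at the start and then daily for 15 days.
6. I'll inspect each whole curve against its controls. Lysis can be slow, and a crash followed by regrowth could be invisible in the final reading.

For cultures that collapse, I'll note when the decline begins and whether they recover. For the others, I'll write that no lysis was detected in liquid at this dose over 15 days. That gives the instructor what she needs, so I'll go ahead with liquid cultures alone.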